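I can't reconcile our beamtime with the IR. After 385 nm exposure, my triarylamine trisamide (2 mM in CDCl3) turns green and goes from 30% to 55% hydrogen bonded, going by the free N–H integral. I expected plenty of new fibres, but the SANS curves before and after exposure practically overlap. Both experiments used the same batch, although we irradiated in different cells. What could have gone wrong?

Possibly nothing went wrong, and my best bet is that the IR overstates assembly. The green colour points to triarylamine radical cation. A few percent of radicals can shift the N–H band of several times as many molecules, apparently by forming mixed-valence aggregates with neutral ones, which could explain your whole change without any new fibres. Chloride formed alongside can also bind amides. Extra bonding within existing aggregates could leave SANS unchanged too.

Next most likely is unequal light dose. At 2 mM, a thin IR cell may convert throughout while a thicker SANS cell reacts mainly near its window. Oxygen supply and the delay before measurement may have differed too.

Third, SANS could have missed the growth. If both curves already follow a rod-like slope of about −1 down to your lowest q, further lengthening would be invisible. However, converting another quarter of the material from monomer into fibres should noticeably raise the intensity, provided your signal is well above background.

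To distinguish these, first revisit your spectra. Growth near 3290 and 1655 cm⁻¹ indicates hydrogen-bonded stacks, while a very broad band near 3200 and a sharp one near 1566 cm⁻¹ suggest oxidised species. Then repeat the beamtime exposure in the SANS cell, mix, and immediately measure IR and UV-vis-NIR. A much smaller IR change implicates dose, so irradiate longer with mixing. If you get 55% again, check whether N–H loss tracks the 1566 cm⁻¹ and 820 nm bands over time, and titrate tetrabutylammonium chloride into an unexposed sample. Similar spectral changes there would support chloride binding.

Before requesting more beamtime, model the scattering expected from those extra fibres to set an upper limit on growth. Report 30% bonded before exposure and at most 55% afterwards. Subtracting the radical percentage won't correct that figure.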